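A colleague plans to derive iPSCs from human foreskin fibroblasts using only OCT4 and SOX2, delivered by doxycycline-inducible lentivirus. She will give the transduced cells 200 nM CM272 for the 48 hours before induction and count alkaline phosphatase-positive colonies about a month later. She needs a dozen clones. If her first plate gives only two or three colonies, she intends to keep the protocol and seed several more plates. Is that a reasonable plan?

Keep the CM272 and plate more cells, as she proposes. Extra plates would be futile if she were adding the drug after Sendai transduction, which leaves human fibroblasts with no colonies and calls for dropping the drug or changing the vector. Her factors come from inducible lentivirus, however, and there CM272 improves colony yield. Two-factor reprogramming is inefficient, so sparse colonies are expected, and a small yield grows with the number of cells plated. She should divide her target by the colonies per plate, add some spares, and go ahead.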